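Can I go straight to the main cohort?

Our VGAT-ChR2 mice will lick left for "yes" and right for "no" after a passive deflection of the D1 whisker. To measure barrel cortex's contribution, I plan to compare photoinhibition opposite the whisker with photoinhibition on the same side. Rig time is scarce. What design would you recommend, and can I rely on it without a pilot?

You can adopt the comparison immediately: test each hemisphere against interleaved laser-off trials, blanks included. Opposite-side silencing promotes "no" and same-side silencing promotes "yes", so your proposed contrast inflates the impairment. Silencing both largely cancels the bias.

What you cannot take on trust is that your mice will show this pattern, because labs report differing outcomes. Nor can you assume a neutral control or effective inhibition. Record to verify suppression and run the same-side comparison first. If answers change, book bilateral sessions and test whether the bias cancels.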